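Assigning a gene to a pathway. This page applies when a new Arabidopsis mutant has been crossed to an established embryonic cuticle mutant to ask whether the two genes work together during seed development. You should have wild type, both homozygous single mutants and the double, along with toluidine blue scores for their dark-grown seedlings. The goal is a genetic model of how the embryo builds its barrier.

A quick model based on seedling scores could give the new gene an embryonic role it lacks. Leakage acquired after germination can darken both the single and double mutant, so base the model on embryos.

1. Stain wild-type embryos of increasing age to locate the fully expanded, undried stage that resists dye. Permeability only starts dropping around mid torpedo, so early harvests conceal differences.
2. Label newly opened flowers and collect all four genotypes at that age. Check their stages, because a slow double mutant can mimic an enhanced defect.
3. Dissect embryos into baskets and discard damaged ones, as wounds stain.
4. Soak for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20. Wash five times in ample tap water to clear loose dye.
5. Image with undyed controls and score the proportion and area stained, listing malformed embryos separately. Count generously, because a real defect may show in only about half.
6. Compare singles with the double only if wild type stays mostly pale. Leave effects seen solely in seedlings out of the embryonic model, since they suggest later failure.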